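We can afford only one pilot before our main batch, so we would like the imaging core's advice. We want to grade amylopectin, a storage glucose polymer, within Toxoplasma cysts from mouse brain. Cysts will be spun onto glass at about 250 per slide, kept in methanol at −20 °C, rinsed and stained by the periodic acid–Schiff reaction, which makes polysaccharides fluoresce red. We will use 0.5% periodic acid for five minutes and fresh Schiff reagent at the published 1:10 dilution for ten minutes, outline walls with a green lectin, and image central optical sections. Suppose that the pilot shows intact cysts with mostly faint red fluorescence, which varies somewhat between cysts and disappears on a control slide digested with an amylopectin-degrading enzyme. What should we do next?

Loss of signal after digestion indicates that the red fluorescence comes from amylopectin, which makes autofluorescence or lectin bleed-through unlikely. It does not show that all the original polymer was still present at staining. A small remnant would also be faint, variable and digestible, so the pilot cannot yet be read as showing low stores.

Weak staining chemistry is one possible cause. However, five minutes in 0.5% periodic acid is a conventional oxidation, the Schiff reagent is fresh, and small molecules should cross a permeabilized cyst well within these times. Stronger reagent could raise background without addressing the cause. The opposite problem, dye packed densely enough to quench its own fluorescence, would leave dim cysts deep magenta in transmitted light, but the tenfold dilution makes that less likely.

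Retention is the larger concern. Methanol precipitates proteins and extracts membrane lipids without cross-linking anything. Amylopectin is poorly soluble in methanol itself, but the slides then pass through rinses and acidic aqueous reagents, with no intact membranes or fixed protein mesh to restrain smaller granules and loosely packed chains. Some could wash away while the tough wall still looks intact. Differences between cysts would then partly reflect differences in loss, which longer exposures could not correct. Formaldehyde cross-links the surrounding proteins and should trap the polymer better.

The next step is to change the fixation, putting freshly deposited cysts into 4% paraformaldehyde before any methanol exposure and keeping the staining conditions the same. Loss after methanol alone is the likeliest technical explanation, although confidence is only moderate. Before harvesting, view the existing pilot slides in brightfield, since deep magenta cysts would point to quenching instead. Because a second pilot is unaffordable, include a few methanol-only slides from the same brain preparation in the main batch and image them at identical settings. Brighter cysts after paraformaldehyde would implicate fixation, whereas equally faint ones would make low stores more credible.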